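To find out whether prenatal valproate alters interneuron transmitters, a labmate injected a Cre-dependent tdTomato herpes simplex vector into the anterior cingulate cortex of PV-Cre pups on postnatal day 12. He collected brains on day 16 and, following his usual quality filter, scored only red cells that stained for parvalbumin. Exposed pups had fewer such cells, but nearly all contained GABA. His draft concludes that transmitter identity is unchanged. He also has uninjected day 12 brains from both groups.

Stain the day 12 brains for Cre itself, because that shows which neurons the virus could label. A neuron that recently lost detectable parvalbumin transcript and protein can still contain enough Cre for recombination. It can turn red without any reporter allele, and the quality filter would throw it away. The draft may therefore describe only the cells that valproate spared.

Pair the Cre stain with parvalbumin protein in one series of sections and with its transcript in another. For every animal, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. The controls establish driver specificity at this age, and nearly all their Cre-positive cells should express parvalbumin. A larger negative fraction in exposed pups, with a steady total of Cre-positive cells, indicates that affected neurons were accessible. Examine other ages before moving the injection date.

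Keep the herpes simplex vector. It labels within about three days, while AAV usually needs weeks to peak.

Next, return to the day 16 sections and count every red cell. Only then classify each by parvalbumin, GABA and VGLUT1. Describe the population as transduced cells with sufficient Cre between days 12 and 16. These sections cannot show whether a particular neuron lost parvalbumin before or after injection.

Measure actual leak by injecting Cre-negative littermates, and assess death with apoptosis staining and total neuron counts.

Finally, check whether the numbers balance. Subtract the control count of red, parvalbumin-negative cells from the exposed count, and divide by labeling efficiency, the fraction of Cre-positive cells labeled in the sampled region. Compare the result with the drop in parvalbumin-positive cells there. A shortfall suggests that some affected neurons went unlabeled.

The evidence for Cre retention rests on small neonatal groups, and its mechanism and duration are unknown. He should not assume access to cells silenced long ago or that never activated the driver. If Cre is already missing on day 12, he needs an earlier injection or a permanent lineage label.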